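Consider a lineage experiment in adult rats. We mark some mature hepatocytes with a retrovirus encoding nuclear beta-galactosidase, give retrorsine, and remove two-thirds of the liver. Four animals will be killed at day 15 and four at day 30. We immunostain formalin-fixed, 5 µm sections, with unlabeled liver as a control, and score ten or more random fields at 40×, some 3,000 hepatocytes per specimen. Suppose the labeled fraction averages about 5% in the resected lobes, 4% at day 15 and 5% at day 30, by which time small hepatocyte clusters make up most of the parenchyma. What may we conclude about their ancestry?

I am comparing liver before and after regeneration, so I first ask what dilution would look like. If unmarked progenitors built clusters containing, say, 70% of the hepatocytes, labeling should fall from 5% to roughly 1.5%. Day 15 says less, because surviving old hepatocytes could still carry the signal.

Could uneven, merging clusters distort my counts? I am counting cells in random fields, so I never need cluster boundaries. Clonal patches make the estimate noisier, enough that 4% and 5% are indistinguishable, but they should not systematically triple it. Smaller nuclei are also caught less often in sections, but that affects marked and unmarked cluster cells alike. It somewhat overweights old cells, which cannot explain 5% overall when clusters dominate.

I also wonder whether marked hepatocytes are representative, since the retrovirus selects dividing cells. A growth advantage could conceal some unmarked contribution, but concealing a predominant one would require substantial enrichment that happened to restore the starting percentage.

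Taking the initial marking as hepatocyte-specific, I conclude that mature hepatocytes give rise to the small hepatocyte clusters and are probably their main source. I cannot exclude a minority contribution from other cells.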